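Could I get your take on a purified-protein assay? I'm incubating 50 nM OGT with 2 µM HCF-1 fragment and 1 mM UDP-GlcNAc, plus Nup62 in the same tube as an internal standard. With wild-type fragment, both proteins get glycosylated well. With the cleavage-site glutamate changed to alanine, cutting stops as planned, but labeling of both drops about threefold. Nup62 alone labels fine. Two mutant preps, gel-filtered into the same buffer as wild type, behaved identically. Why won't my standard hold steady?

Your mutant is probably sequestering OGT. The cleavage-site glutamate weakens binding to OGT loaded with UDP-GlcNAc, so the alanine repeat binds more tightly and cannot be cut. At 40-fold excess over enzyme, it can suppress labeling of both proteins. Two matching, gel-filtered preps make contamination unlikely.

- Titrate the mutant from about 0.1 to 5 µM against fixed Nup62, using early time points. Nup62 labeling should fall with dose.
- Change repeat threonines 17, 19, 21 and 22 to alanine in the mutant. This weakens docking on OGT's TPR domain and should rescue Nup62, making it the more decisive test.
- If it doesn't, spin the reaction and blot the pellet for OGT to check for coaggregation.

To test whether cleavage affects glycosylation, block it with those threonine changes alone, keeping the glutamate, and confirm by deleting the repeat. Run Nup62 in parallel tubes from one enzyme master mix, since a standard sharing the enzyme isn't independent. Compare the fragments by initial rates across several concentrations.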